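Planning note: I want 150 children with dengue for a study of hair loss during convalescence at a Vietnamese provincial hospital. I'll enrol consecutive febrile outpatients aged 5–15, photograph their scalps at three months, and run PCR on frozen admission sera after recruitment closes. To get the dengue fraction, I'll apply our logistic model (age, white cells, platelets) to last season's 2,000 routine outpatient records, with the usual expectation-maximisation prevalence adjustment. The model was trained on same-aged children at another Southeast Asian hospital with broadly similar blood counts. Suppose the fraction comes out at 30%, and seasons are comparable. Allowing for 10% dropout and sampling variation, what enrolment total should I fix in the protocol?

At a dengue fraction of 30% and 90% retention, each enrolled child has a 0.27 chance of becoming an evaluable case. Enrolling 556 gives 150 on average, and so falls short about half the time. Enrolling 620 gives about 167, with a standard deviation of 11, and reaches the target roughly 95% of the time, provided that 30% is right.

Seasonal change is set aside by assumption, and 2,000 records make sampling error in the estimate fairly small. The larger uncertainty is bias. The expectation-maximisation adjustment assumes that only prevalence differs between hospitals, so that age, white cells and platelets are distributed identically within the dengue group and within the non-dengue group at both sites. Broadly similar blood counts do not establish that. Counts in dengue change markedly with day of illness, and other fevers, including influenza and rickettsial infections, can also lower them. Routine counts may also have been ordered mainly when dengue was suspected, whereas enrolment will be consecutive. The adjustment reads such differences as a change in prevalence and can magnify them, particularly when the two groups overlap substantially. The records supply no confirmed diagnoses with which to detect this.

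The direction and size of the error are unknown, but a true fraction of 20% is entirely plausible. In that case, 620 children would yield about 112 evaluable cases, and the shortfall would emerge only after recruitment had closed. Padding the total merely substitutes another guess. Since the sera will be tested anyway, testing them earlier removes the dependence on the model at little extra cost.

A fixed total based on this estimate therefore carries a substantial risk of missing the target. The protocol should instead specify PCR in batches during recruitment, with enrolment continuing until 175 children have confirmed dengue, which leaves about 157 after dropout and at least 150 with over 95% probability. That means about 580 enrolments if the fraction is 30%, and about 875 if it is 20%.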